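Dear student,

A pharmacologist would naturally expect silence from a receptor with an "uncoupling" mutation. Yet an overexpressed adrenaline receptor of this kind still gives a sizeable calcium response, probably because the cell amplifies the output of very few surface receptors.

A microbiologist might likewise expect that cutting off a surface sugar's supply would protect bacteria from colicin N, an antibacterial protein that needs it. They leak potassium almost normally, possibly because enough sugar remains. Both mistake a reduction for an absence.

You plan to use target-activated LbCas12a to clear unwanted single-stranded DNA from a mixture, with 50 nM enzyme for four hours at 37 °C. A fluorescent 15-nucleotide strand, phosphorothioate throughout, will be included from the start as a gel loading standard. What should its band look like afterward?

You too are counting on a handicap to be absolute, when even a slow reaction accumulates over hours. Your backbone corresponds to those mutations, and the long incubation magnifies whatever escapes. The band may well fade, and normalising to it would exaggerate how much unwanted DNA remains.

Activated LbCas12a can digest both fully phosphorothioate and fully 2′-O-methyl strands. For complete protection, order locked nucleic acid at every position, since partial substitution only delays or steers the cuts. Not all laboratories see the same behaviour, so incubate each candidate at 500 nM with activated enzyme, sampling beyond four hours. On a 20 percent polyacrylamide, 8 M urea gel, require an undiminished band with nothing shorter beneath it.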